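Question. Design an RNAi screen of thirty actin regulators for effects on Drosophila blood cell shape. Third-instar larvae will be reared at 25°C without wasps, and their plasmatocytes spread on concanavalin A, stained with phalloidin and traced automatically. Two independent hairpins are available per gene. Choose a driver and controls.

Model answer. Off-target effects are the common worry, but two independent hairpins allow each hit to be confirmed.

Any such screen needs silencing to act long enough, in the scored cell, for existing protein to decay. In wasp-induced lamellocytes, HmlΔ-Gal4 is off and marker drivers probably start too late. Those cells call for Tep4-Gal4, which starts in progenitors and is stronger than atilla-Gal4. They also need frl, Rac2 or Cdc42 controls, because WAVE or Arp2/3 knockdown leaves their outlines normal.

Here, however, the cells are plasmatocytes. They express HmlΔ-Gal4 through larval life, and losing WAVE or Arp2/3 does deform them, whereas Tep4-Gal4 spares them. The standard design is therefore right. I would cross HmlΔ-Gal4 to each hairpin, use WAVE RNAi as the positive control and luciferase RNAi as the negative, and accept genes for which both hairpins change area or circularity.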